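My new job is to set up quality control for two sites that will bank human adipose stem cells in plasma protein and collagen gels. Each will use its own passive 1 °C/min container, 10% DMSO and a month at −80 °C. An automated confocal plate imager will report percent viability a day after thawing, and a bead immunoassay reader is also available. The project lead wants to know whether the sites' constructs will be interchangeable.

Each percentage will come from cells that cooled along whatever curve their container delivered, and then either admitted or excluded a dye on one morning. The shared rating allows cooling times about threefold apart. Cells from a faster container can exclude dye equally well that morning, yet release less IL-8 and die more often later. Automated counting won't change that.

I'll first have both sites log a vial of medium in a loaded container over repeated runs. I want roughly 30 minutes, or somewhat more, from −10 to −40 °C.

Both will then run a pilot with unfrozen controls from the same batch, reading at 24 and 96 hours. The imager will count total and dead nuclei in ten Z-stacks, and the bead assay will measure IL-8. We'll measure the gels too, so that shrinkage isn't mistaken for growth.

A gap between sites could reflect their batches rather than their cooling. If one container is much faster, I'll therefore freeze a single batch in both, and adopt the slower if it recovers better. I'll call the stocks interchangeable when both show steady dead fractions and comparable growth and secretion through day four.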